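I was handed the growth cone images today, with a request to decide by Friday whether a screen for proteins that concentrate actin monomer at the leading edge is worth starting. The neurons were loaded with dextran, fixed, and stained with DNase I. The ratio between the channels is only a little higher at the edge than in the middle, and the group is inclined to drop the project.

I can't reject it yet, because this probe also sticks to pointed ends and mitochondria. Central organelles are probably hiding some edge enrichment, though that expectation rests on little evidence. I need fresh sister coverslips, one fixed first and one detergent-extracted alive in stabilizing buffer before fixation. After identical staining, imaging, and background subtraction, I'll divide extracted by fixed-first mean DNase I intensity, region by region, without dextran. If a larger fraction survives centrally, we have probably undersold the gradient. If a larger fraction survives peripherally, even our small gradient is suspect.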